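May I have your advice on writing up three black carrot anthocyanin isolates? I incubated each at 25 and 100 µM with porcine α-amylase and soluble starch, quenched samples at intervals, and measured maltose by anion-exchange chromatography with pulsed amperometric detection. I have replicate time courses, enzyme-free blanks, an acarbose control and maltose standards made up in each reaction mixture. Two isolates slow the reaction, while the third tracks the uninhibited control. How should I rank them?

You can rank them directly from these data. Black carrot isolates can look falsely inactive when the rate comes from chloronitrophenol absorbance at 405 nm, and a null result then calls for a non-optical measurement. You separated maltose and detected it electrochemically, so your rates are already non-optical, and calorimetry is unnecessary.

1. Convert peak areas to maltose concentrations with the matching standards, and subtract the blanks.
2. Fit the initial linear portion of every time course.
3. Express inhibition as 100 × (1 − rate with isolate/control rate), with an uncertainty from your replicates, and confirm that acarbose inhibited as expected.
4. Compare the isolates at the same concentration. Place the third last, describing it as showing no detectable inhibition up to 100 µM under these conditions.

Present this as an order of potency, without claiming a mechanism. Reports on black carrot's strength conflict between laboratories, so before generalizing, verify your stock concentrations and see how cyanidin-3-glucoside performs in the same assay.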